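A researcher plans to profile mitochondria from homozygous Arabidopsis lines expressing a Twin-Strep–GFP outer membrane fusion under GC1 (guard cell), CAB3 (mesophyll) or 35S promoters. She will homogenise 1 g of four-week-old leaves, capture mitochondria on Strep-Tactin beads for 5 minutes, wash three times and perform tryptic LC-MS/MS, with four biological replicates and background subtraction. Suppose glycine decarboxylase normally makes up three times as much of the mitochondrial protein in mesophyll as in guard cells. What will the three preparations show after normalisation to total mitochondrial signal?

After normalisation, the glycine decarboxylase signal measures the enzyme's share of whatever mitochondrial protein is on the beads. The much lower yield from guard cells therefore does not itself lower the value. What matters is whose mitochondria are captured and whether they are normal.

One possibility is that the fusion disturbs growth or mitochondrial composition differently in each line. However, all three carry the same tag on the outer surface, whereas glycine decarboxylase sits in the matrix and its abundance largely follows photorespiratory demand. To create or erase a threefold difference, the tag would need to alter leaf physiology substantially, which is unlikely in lines that grow and green normally. If the cell types did not really differ, she should see similar values in all three preparations.

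The other consideration is carry-over of untagged mesophyll mitochondria, which greatly outnumber the tagged ones in the GC1 homogenate. If they made up a tenth of the recovered mitochondrial protein, the guard cell value would rise from 1 to 1.2 and the ratio would fall to 2.5. They would have to dominate the preparation to hide the difference. Brief affinity capture, three washes and background subtraction all work against that, and a membrane-anchored tag is unlikely to move between organelles. Carry-over could soften the contrast a little, but it could not create it.

She should see glycine decarboxylase at roughly three times the level in the CAB3 preparation as in the GC1 preparation, perhaps slightly less. The 35S preparation should lie between them and much nearer CAB3, because mesophyll supplies most leaf mitochondria, with some dilution by epidermal and vascular ones. Setting CAB3 to 1, rough expectations are 0.33 to 0.4 for GC1 and 0.8 to 0.9 for 35S, and she can read that pattern as a cell-type difference.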